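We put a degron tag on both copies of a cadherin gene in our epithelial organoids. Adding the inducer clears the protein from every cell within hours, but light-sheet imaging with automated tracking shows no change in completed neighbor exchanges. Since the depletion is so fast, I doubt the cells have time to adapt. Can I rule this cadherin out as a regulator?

Comparing treated and untreated organoids is standard, but even rapid depletion can leave competing junctions balanced when every cell is affected. Build mixed organoids from labeled degron cells and untagged cells, then add inducer. Classify clusters by whether depleted cells are losing contact, gaining contact, or surrounding the cluster, and whether one or both of each pair are depleted. Calculate failures divided by clusters scored separately for each class, since pooling hides effects. Compare with undepleted and fully depleted clusters. Excess failures in mixtures suggest sensitivity to imposed differences between neighbors.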